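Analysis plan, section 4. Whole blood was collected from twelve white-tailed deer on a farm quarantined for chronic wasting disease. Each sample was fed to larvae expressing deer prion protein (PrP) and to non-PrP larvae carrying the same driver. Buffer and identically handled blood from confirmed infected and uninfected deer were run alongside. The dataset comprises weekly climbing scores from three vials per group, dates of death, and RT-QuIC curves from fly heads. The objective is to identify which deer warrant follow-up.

Calls will rest on climbing, because infected blood, unlike brain, can impair flies without producing detectable seeding. We will fit one slope of climbing score against age per vial. A sample will be presumptively positive if PrP flies decline significantly faster than with uninfected blood and non-PrP flies do not. Shorter survival by log-rank test will add support. Negative fly RT-QuIC will never overturn a call. Failed controls, disagreement between climbing and survival, or harm to both genotypes will trigger a repeat. Because no cutoff is validated, positives will require independent confirmation in donor material.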